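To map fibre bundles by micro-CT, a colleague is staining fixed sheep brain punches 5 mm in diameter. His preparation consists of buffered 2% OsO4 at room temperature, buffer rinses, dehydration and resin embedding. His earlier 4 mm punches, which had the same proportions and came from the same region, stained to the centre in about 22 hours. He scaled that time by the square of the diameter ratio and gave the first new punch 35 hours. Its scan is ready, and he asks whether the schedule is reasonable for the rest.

Osmium is the only staining bath here, and the tissue goes straight from it into rinses and embedding. That makes his calculation appropriate.

Scaling becomes unreliable when thick tissue goes on into a separate potassium ferrocyanide solution. That reagent can pull osmium out of the outer layers before the interior has been treated, and very long exposure at room temperature can disintegrate a sample. Such a bath needs its own validated or tested duration. His punches never meet ferrocyanide, so he only has to allow for osmium travelling inward, which is what the square law approximates.

He can proceed in the ordinary way.

1. Take the depth as the distance from the nearest surface to the centre. For punches at least as long as they are wide, it rises from 2 mm to 2.5 mm. Because the proportions are unchanged, the ratio is 1.25 in any case.
2. Apply t₂ = t₁(x₂/x₁)², with t for time and x for depth. This gives 22 × 1.25², or a little over 34 hours, so 35 hours is sensible.
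3. Keep the concentration, buffer and temperature as before, and use ample solution for the larger tissue volume. Handle the osmium in a fume hood and keep the vials sealed.
4. Open the existing scan and draw an absorption profile through the middle of the punch. The formula is approximate, and incomplete penetration would appear as a weakly absorbing central region that ignores anatomical boundaries. If he sees one, he should extend the incubation.
5. If the centre is stained and the bundles are visible, give the remaining punches the same 35 hours, then rinse, dehydrate, embed and scan as usual.

The schedule is sound, and that routine look at the first scan is all the confirmation it needs.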